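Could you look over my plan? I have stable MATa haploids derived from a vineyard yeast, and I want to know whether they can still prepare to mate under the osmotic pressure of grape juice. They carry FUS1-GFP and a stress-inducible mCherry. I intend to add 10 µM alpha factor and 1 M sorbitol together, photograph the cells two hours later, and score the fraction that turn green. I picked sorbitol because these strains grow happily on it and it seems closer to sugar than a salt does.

Good growth on sorbitol does not predict survival once pheromone is present. Together they can kill around one cell in three within two hours, roughly five times the loss with KCl. Those cells may look red without turning green, and you would score them as stressed cells refusing to mate.

1. Make 0.75 M KCl your main condition. Dissolve 1.12 g KCl per 10 mL of normal-strength synthetic complete medium, add alpha factor to 20 µM, and mix with an equal volume of log-phase cells.
2. Pilot each isolate with neither stimulus, each alone, and both. The mechanism is unknown, and vineyard strains may differ from laboratory yeast.
3. Score several hundred cells in 0.01% methylene blue before treatment, at two hours and at the end. If the blue fraction with KCl plus pheromone far exceeds 6%, let the controls show which dose to reduce.
4. Image for three hours to catch late responders. Identify dead cells independently of GFP and mCherry, omit them, and report their share.
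5. Keep sorbitol as a non-ionic comparison, scoring survivors only and checking reporter-free cells for red fluorescence.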